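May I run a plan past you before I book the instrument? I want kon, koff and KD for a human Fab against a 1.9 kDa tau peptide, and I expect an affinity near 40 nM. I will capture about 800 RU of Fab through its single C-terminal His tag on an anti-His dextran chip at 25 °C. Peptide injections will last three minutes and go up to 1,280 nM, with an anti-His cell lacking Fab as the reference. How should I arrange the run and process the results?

The most important choice is to leave out any falling part of association and fit the two phases independently. With human Fabs captured this way, some pairs give a signal that climbs and then sinks during high-concentration injections. Small peptides show it most, and it survives double referencing. A global 1:1 fit cannot follow that shape.

1. Run two-fold dilutions from 1,280 nM down to 5 nM in duplicate, including buffer injections over captured Fab. Subtract the reference cell and then those blanks.
2. Examine the 1,280 and 640 nM curves first, then work down the series. Cut every affected association curve before it turns. Curves that never turn can keep all three minutes.
3. Fit each retained segment to y = Beq × (1 − exp(−kobs × t)), where Beq is its plateau response.
4. Plot kobs against peptide concentration. The slope is kon.
5. Fit the dissociation data to an exponential decay for koff. Normally it should end at zero, but allow a free offset if the artifact has moved the final baseline.
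6. Calculate KD = koff/kon. Should the kinetics be too fast to fit, use the plateaus preceding the turn and fit Beq = Bmax × C/(KD + C), where C is peptide concentration and Bmax is the saturating response.

This sacrifices some data and may leave some bias, but it gives reproducible constants.

If the series proves troublesome, compare the unsubtracted active and reference traces at 1,280 nM with a Fab-loaded blank. Peptide building up on the reference means you need a better reference surface or buffer. An active trace falling faster than the blank during injection means Fab is probably leaving the chip, so confirm important values with a more stable attachment.

Book enough time for nine concentrations in duplicate plus blanks, and report kon from the trimmed rises, koff from the separate decays, and KD from their ratio.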